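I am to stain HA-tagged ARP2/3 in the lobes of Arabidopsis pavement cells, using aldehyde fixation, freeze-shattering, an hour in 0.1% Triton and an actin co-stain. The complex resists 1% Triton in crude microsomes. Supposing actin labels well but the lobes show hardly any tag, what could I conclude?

I would be seeing only what remained after an extraction. Treatments that make a sample accessible can also remove its more vulnerable parts. Macrophages lifted from a dish by warm Accutase digestion stain weakly for the surface protein CD11b, probably because the supposedly gentle enzymes cut it.

My Triton could likewise be removing what I want to measure. Actin would tell me that antibodies got in, but not that ARP2/3 stayed, so I couldn't conclude that lobes lack it.

The microsomes are no defence, since this complex can still wash out of aldehyde-fixed leaf cells. Saponin tempts me, but it is untested, whereas crosslinking with MBS is known to work. I'll pre-fix for 20 minutes in 400 µM MBS, then fix for an hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde, including 0.05% Triton in both. The later 0.1% Triton can stay. Before interpreting any dark lobe, I'll image leaves with and without MBS, plus untagged plants, at identical settings.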